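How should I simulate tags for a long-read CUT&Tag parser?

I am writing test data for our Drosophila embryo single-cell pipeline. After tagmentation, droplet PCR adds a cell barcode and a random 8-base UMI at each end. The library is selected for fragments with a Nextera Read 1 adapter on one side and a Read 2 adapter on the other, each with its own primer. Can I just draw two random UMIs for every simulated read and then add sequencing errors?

Yes, independent draws are the appropriate model. They would be wrong for a droplet library built with just one Tn5 adapter. There, the two ends usually share a UMI, most likely because complementary adapters close into a hairpin and the strand copies its own tag. Your selected fragments end in different adapters, so that route does not apply.

For each simulated molecule, choose one cell barcode and generate two 8-base UMIs separately, giving every base equal probability. Attach the Read 1 tag to one side of the insert and the reverse complement of the Read 2 tag to the other. Reverse-complement about half of the finished molecules, then add substitutions, insertions and deletions at your instrument's rates. Include some truncated reads and some with conflicting barcodes to exercise the parser.

The two UMIs will be identical with probability 4^(−8), or one in 65,536, which is about 15 per million reads. Leave those chance matches in. Your test should require the parser to recover both UMIs separately, without forming a consensus between them.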